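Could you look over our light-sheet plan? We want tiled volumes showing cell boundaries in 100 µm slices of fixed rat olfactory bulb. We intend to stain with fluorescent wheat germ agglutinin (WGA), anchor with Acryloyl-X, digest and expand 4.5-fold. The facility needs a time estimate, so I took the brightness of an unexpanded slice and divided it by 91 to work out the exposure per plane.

Dividing by 91 overestimates your brightness by 1/R, where R is the fraction of label retained. For WGA, R may be small, because Acryloyl-X has few lysines to attach to. Antibody retention is no guide, and a light sheet cannot recover dye that has washed out.

Change the labeling before booking, treating these conditions as provisional. Gently permeabilize, then incubate with 5–20 µg/mL biotinylated WGA overnight or longer. Wash, apply 10–20 µg/mL acrylamide-modified streptavidin overnight, and wash again. Only then anchor, gel and digest. The streptavidin becomes part of the polymer, so the boundaries remain marked without the lectin. Keep free biotin away throughout. Rinse out the protease, stain overnight with 1 µM biotin-coupled fluorophore, wash and expand.

Success has varied among laboratories, so test one slice alongside direct-WGA and no-WGA controls, and base your booking on the expanded gel. Inspect its full depth, since labeling may reach only a few tens of micrometers from each face. If the middle is faint, cut thinner or incubate longer.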